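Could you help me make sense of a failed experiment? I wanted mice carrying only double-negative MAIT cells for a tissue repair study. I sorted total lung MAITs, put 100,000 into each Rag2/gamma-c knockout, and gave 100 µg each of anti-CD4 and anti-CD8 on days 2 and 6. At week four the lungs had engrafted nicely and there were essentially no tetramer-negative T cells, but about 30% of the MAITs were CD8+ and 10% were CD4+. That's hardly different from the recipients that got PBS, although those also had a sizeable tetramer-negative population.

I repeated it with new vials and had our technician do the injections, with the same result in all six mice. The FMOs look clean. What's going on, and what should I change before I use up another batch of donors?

Your antibodies worked, since the conventional T cells disappeared. This brief regimen clears contaminants from MAIT grafts, but CD4+, CD8+ and double-negative MAITs still repopulate in roughly their usual proportions, so it won't give you a double-negative graft. The reason is uncertain. Some may survive and expand as antibody wanes, or double-negative cells may acquire coreceptors. New vials won't fix either.

Next time, sort CD4-negative, CD8α-negative MAITs directly, keeping the antibodies to control contaminants. Pilot two or three recipients, allowing for the lower yield, and check purity after sorting and CD4, CD8α and CD8β at week four.

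If the graft stays double-negative, go ahead. If positive cells return from a very clean sort, suspect changing coreceptor expression. You could then try weekly antibody, checking with noncompeting staining clones, though even that may not remove them. Otherwise, describe the mice as receiving double-negative cells and report their final composition.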